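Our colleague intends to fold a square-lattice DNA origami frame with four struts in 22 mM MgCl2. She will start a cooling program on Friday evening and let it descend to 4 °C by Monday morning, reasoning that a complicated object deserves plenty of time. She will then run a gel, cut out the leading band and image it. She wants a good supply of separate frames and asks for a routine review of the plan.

I would change the cooling program before anything else. The extra days are unlikely to buy more frames. For the few multicomponent designs where the effect is documented, a ramp this long yields roughly the monomer obtainable in several hours at the right temperatures, along with many more multimers and aggregates. She should expect that cost here too.

To find those temperatures, she can denature a portion at 67 °C in a fluorometer, set both wavelengths to 350 nm, and lower the temperature one degree every half hour. Large gains in scattering mark the folding window. A faster scan can place it too low. If no instrument is free, 65–58 °C is a sensible first guess for square-lattice struts, although some designs fold in the mid-50s.

Her gel and imaging should stay, because aggregates also scatter light and the band's shape needs confirming. I recommend proceeding with 15 minutes at 67 °C, half an hour per degree across the window, and then a fast drop to 4 °C.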